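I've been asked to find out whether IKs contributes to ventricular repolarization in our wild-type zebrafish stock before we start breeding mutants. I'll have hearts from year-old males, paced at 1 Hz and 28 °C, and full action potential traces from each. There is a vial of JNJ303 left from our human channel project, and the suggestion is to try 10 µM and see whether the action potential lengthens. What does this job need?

It needs a different drug. JNJ303 will prolong these action potentials, but 10 µM barely blocks expressed zebrafish Kv7.1/KCNE1, so I couldn't call that IKs. Some other target is the likely explanation, though I can't dismiss native channels short of KCNE1.

I'll suppress IKr with 10 µM E4031 for 30 minutes, take a fresh baseline, then add 100 µM chromanol 293B with E4031 still present. Readings at 10, 20 and 30 minutes will be matched to hearts given each drug alone. I'm looking for greater percentage prolongation at 80% repolarization (APD80) under E4031, with the delay mainly in phase 3, estimated as APD80 minus APD25. I'll also confirm block of the zebrafish channel in oocytes.

Is this certain to work? No. Chromanol's effect alone can be too small to detect, and its rough doubling under E4031 isn't statistically established. Growth would be support rather than proof, and no response wouldn't exclude IKs.

I'll order both drugs and name IKs only if the growth, the late delay and the channel block all line up.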